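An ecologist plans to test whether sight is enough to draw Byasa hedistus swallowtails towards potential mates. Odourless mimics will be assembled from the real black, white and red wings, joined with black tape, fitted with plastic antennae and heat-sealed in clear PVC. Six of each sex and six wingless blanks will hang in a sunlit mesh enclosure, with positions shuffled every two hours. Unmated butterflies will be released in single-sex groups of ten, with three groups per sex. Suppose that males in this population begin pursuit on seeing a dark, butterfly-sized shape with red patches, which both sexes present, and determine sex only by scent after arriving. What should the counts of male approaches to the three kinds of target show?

Under your assumption, an approach depends only on whether a target looks dark, butterfly-sized and patched with red. Mimics of both sexes meet that description, while the wingless blanks lack the wing outline and the red. Scent comes into play after arrival, by which time the approach has already been counted.

I did consider whether the PVC could change how the wings look, since it can add glare and, depending on its additives, absorb ultraviolet. To alter the result, though, it would have to hide the dark shape or make the red unrecognisable. Clear film transmits visible light well, and glints in sunlight affect only some viewing angles. Any lost ultraviolet difference between the sexes is not a cue these males use to begin pursuit. The covering might slightly change the overall approach rate, but it should neither favour one sex nor erase the advantage over blanks.

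Residual odour from the real wings is another possibility, but heat-sealing should leave very little, and these males assess scent only once they arrive. A small leak would be more likely to affect how long a male lingers than which mimic he first flies towards. Scoring each arrival once, separately from any subsequent circling, keeps those behaviours apart.

You should therefore see roughly equal numbers of male approaches to male and female mimics, with both well above the blanks, which should draw only occasional inspections. With six targets of each kind and shuffled positions, the counts can be compared directly. Males will probably inspect the mimics briefly and leave without sustained courtship, since the identifying scent is missing. That pattern would show that sight is enough to draw males towards potential mates, with no visual preference between the sexes at the approach stage.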